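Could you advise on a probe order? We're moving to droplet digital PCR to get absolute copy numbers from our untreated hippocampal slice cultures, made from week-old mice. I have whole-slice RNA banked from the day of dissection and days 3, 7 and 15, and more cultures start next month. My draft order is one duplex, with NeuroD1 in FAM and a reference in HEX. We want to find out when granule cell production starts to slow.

Change the FAM probe to DCX, and order Hes5 as a second assay if you can. Cultured slices can retain nearly all their NeuroD1 mRNA for two weeks even as they make about 90% fewer granule cells. Droplets would count those molecules accurately and still give you the wrong impression. The gene's tight link to differentiation in vivo does not carry over to bulk culture measurements, and the reason is unsettled.

For each sample, divide target copies by reference copies. Divide that ratio by the mean ratio on dissection day, then multiply by 100. Anticipate DCX and Hes5 at roughly half their original abundance on day 3, heading toward 20–30%. Since the slowing starts so soon, add a day 1 harvest next month. Use the curves for timing and direction, because they make the loss look milder than it is.

Those expectations come from sparse qPCR evidence, so test them in the coming cultures. Expose separate groups to BrdU on days 0–2 and 7–9, grow each for 14 more days, and compare BrdU/Prox1 double-positive cells per dentate area.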